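Until enough time has passed, delay and inability give the same reading.

Certain mutant mice respond weakly to progesterone, and their uterus becomes ready for embryos about a day late. The implantation signal LIF fails when injected on the normal day, suggesting that rescue is impossible, yet it works a day later.

Slices of aged rat brain seem poor at weakening their synapses when stimulated four hours after cutting. The ability emerges more slowly than in younger tissue, for uncertain reasons, and the gap largely closes a few hours later. In both cases, the quicker group sets the deadline.

Worked case.

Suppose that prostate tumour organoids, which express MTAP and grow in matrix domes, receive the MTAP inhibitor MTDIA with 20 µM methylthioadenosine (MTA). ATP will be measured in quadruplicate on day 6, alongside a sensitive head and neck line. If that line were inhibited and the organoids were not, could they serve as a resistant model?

Here too, one reading is taken when the reference is ready. The organoids stand where the mutant uterus and aged slice stood, and may be mislabelled resistant. One could conclude only that they had not responded by day 6. Unlike those tissues, however, they need longer under treatment, so postponing the dose is no remedy.

Prostate cell lines that are flat at six days can have nanomolar IC50s at twelve, possibly because raised MTAP initially buffers them. Organoid timing must be established afresh. Treat for at least twelve days with a dose series from 1 nM and added MTA, replacing both every 48 hours. Read parallel cultures against growing MTA-only controls on days 4, 8 and 12, extend if the IC50 is dropping, and accept resistance only if no response emerges.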